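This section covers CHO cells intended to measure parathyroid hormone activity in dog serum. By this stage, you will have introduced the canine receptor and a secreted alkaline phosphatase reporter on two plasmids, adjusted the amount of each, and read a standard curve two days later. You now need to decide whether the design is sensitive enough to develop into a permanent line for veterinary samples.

1. Withhold judgment, because transient co-transfection can inflate EC50 over a hundredfold. Adjusting DNA amounts leaves the probable cause, uneven copy numbers between cells, in place.
2. Integrate at least the receptor using a selectable transposon, and select for about ten days. Most of the benefit can come without cloning.
3. Measure the pool's EC50 beside co-transfected cells, supplying reporter by transfection if necessary. Evidence across receptors is thin, so the shift must be measured.
4. Add amplification only if stable cells miss serum concentrations, since integration alone may suffice.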